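A trypanosome fixed at 37°C stains well for its surface coat, while proteins just beneath can disappear from view. Warm formaldehyde probably links the parasite's coat into a screen that excludes antibodies. Because the usual controls still stain, nothing seems wrong.

On dying T cells, the protease ADAM10 becomes more active while its staining by antibody 11G2 nearly vanishes. Changed membrane lipids probably pull the recognised region out of reach. In each example, poor access imitates low abundance.

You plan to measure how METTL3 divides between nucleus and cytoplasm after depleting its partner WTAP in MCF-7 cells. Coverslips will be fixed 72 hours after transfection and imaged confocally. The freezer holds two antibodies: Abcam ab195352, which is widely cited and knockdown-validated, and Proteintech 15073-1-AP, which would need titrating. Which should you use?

The experiment changes a protein's company and location while counting it by binding. Such changes can cover the recognised site, so the most obstructed pool looks smallest.

| Target | Readily seen | Poorly seen | Suspected cover |
|---|---|---|---|
| Proteins under the coat | Cold-fixed cells | Warm-fixed cells | Cross-linked coat |
| ADAM10 | Live cells | Dying cells | Membrane |
| METTL3 | Nucleus | Cytoplasm, with one antibody | Partners or folding |

An unseen cytoplasmic pool would inflate the nuclear-to-cytoplasmic ratio and make relocation resemble no change or simple nuclear loss. Cold fixation helps with the parasite, but no fixation remedy is established for METTL3.

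It is ab195352 that largely misses the cytoplasm in immunofluorescence, despite detecting both pools on westerns. Knockdown validation shows only that the visible signal is specific. Choose 15073-1-AP, at the dilution that best separates control from METTL3-depleted cells in both compartments. Confirm that blots of clean fractions and staining of tagged METTL3 shift in the same direction, then report both background-subtracted intensities alongside their ratio.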